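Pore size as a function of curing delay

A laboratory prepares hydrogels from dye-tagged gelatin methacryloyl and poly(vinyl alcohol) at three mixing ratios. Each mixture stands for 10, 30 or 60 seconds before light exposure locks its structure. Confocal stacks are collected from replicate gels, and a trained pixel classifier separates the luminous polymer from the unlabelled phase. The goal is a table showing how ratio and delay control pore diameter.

Before measuring, reclassify as pore space any matrix droplet lying wholly within a pore. Find these by labelling connected matrix in 3D, since a strut can resemble a droplet in one plane. Check objects at the stack faces visually, and edit a copy so that the original still supplies phase fractions.

Such droplets can be stranded as domains enlarge, and distance-based measurements stop at their surfaces. An 80 µm spherical pore with a 6 µm droplet at its centre admits a sphere of only 37 µm. Retraining the classifier achieves nothing, because it identified the polymer correctly. When stranding affects one ratio alone, the table shows a convincing but false composition effect.

Tabulate mean local thickness before and after editing for all conditions, together with the reassigned volume fraction. Experimental support for the edit is limited, so also measure wall spacing by hand in gels with and without droplets. Use those values, identified as manual, where droplets cling to walls. Omit the edit when pores are clear or when clearance around fixed obstacles is the quantity wanted.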